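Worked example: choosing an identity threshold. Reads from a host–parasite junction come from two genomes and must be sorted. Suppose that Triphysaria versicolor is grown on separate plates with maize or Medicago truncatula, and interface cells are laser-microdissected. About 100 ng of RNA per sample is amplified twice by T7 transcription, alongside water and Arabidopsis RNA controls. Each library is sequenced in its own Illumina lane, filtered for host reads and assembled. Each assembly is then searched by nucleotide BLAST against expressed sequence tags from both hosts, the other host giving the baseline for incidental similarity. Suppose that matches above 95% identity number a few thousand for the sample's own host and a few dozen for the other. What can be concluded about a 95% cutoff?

Let's imagine the cutoff proved wrong despite clean controls, and work backwards. Water and Arabidopsis RNA check the amplification, but they wouldn't reveal material passing between the two real samples during dissection or library preparation. That could put maize sequences in the Medicago sample, or the reverse, and distort our baseline.

How much could that matter here? Separate plates and lanes limit the opportunities, and heavy mixing would give many matches to the wrong host. We see a few dozen against a few thousand, roughly one percent. Even if every one were contamination, true incidental similarity would be lower still, strengthening the cutoff. Highly conserved genes could readily explain those few dozen anyway.

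We might also miss host contigs that have sequencing errors or no counterpart among the expressed sequence tags. That limits how complete the cleanup is, but doesn't undermine the matches we do find.

So we can conclude that 95% is a sound working cutoff, given reasonable alignment lengths. Matches above it are overwhelmingly host sequences that escaped the read filter, and removing them should cost at most a few dozen parasite contigs per assembly, roughly speaking. Contigs without such a match aren't thereby proven to be parasite.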